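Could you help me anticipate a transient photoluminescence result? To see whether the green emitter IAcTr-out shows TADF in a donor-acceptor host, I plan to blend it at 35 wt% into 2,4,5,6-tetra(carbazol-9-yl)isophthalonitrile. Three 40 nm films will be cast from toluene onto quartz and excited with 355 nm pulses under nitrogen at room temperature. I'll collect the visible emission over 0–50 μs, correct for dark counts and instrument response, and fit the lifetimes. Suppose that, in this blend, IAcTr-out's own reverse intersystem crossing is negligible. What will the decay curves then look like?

If IAcTr-out were the only emitter and had negligible reverse intersystem crossing, you would expect a prompt nanosecond decay followed by essentially nothing. Quartz should add little background, and residual toluene should not create a microsecond signal. Nitrogen, however, preserves the triplets of everything in the film, including the host.

That matters because 2,4,5,6-tetra(carbazol-9-yl)isophthalonitrile is 4CzIPN, itself an efficient green TADF emitter with a delayed lifetime of a few microseconds. It makes up 65% of your film by weight and absorbs strongly at 355 nm, so it will take a large share of the excitation. Its emission overlaps the guest's, and neither dark-count nor instrument-response correction removes it. Host singlets regenerated from triplets can also transfer energy to IAcTr-out, so even true guest emission could carry the host's delay.

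Could the guest quench that tail? At 35 wt%, contact is plentiful, so a guest triplet well below the host's could drain it. But two green donor-acceptor emitters probably have fairly similar excited-state energies, allowing back transfer, and the host's green emission should overlap only weakly with guest absorption. I would expect some shortening or weakening of the tail, with complete removal less likely.

All three films will therefore most likely show a prompt component of roughly tens of nanoseconds and a clear delayed component of roughly 1 to 5 μs, probably multiexponential, fading toward baseline within your window. It will look like TADF even though IAcTr-out contributes no reverse intersystem crossing. Oxygen quenching and temperature dependence would not settle the attribution, because the host shows both. To test the guest, use a high-triplet-energy host without TADF, such as mCP, or a dilute PMMA film, and measure host-only films, including 4CzIPN, alongside it.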